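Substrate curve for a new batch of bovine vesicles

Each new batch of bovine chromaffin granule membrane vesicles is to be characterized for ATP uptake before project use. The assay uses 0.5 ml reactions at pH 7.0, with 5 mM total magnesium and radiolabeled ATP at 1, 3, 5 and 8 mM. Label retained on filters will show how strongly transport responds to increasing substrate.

At constant total magnesium, these vesicles need more chloride for peak ATP uptake as ATP increases. A curve collected at one KCl concentration therefore reflects both substrate supply and a changing distance from the optimum. Step 1 matters most for interpreting the curve.

1. Make a separate mix for each ATP level. For 1, 3, 5 and 8 mM ATP, use about 5, 9, 14 and 20 mM KCl. The middle values are interpolated, since the rise is almost linear.

2. Count chloride carried in with buffers and vesicles toward those totals. Uptake declines sharply beyond the peak and is almost absent above about 50 mM. The reason is unknown, but most of the membrane potential signal persists, and turning the pH gradient into potential does not recover transport.

3. Supply magnesium as 5 mM magnesium acetate, and use a buffer such as HEPES adjusted with KOH. Sulfate and phosphate each remove half the uptake at roughly 3 mM.

4. Equalize added salt with potassium acetate or gluconate, up to 0.1 M. These spare ATP uptake, although they support little pH gradient.

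5. Add 0.5 mM creatine phosphate and 10 units of creatine kinase per reaction to replace the ATP that the pump consumes. Do not substitute the pyruvate kinase system, because about 20 µM phosphoenolpyruvate cuts uptake in half.

6. Set up triplicates and matched blanks with 1 µM concanamycin B for every mix. The difference isolates uptake driven by the V-ATPase.

7. Add equal vesicle protein, incubate within the linear period, filter, wash and count. Divide net counts by each mix's specific activity, the time and the protein mass, so that rates are comparable.

8. Record the chloride concentration beside every rate. If a project requires constant chloride, state that its curve holds only at that concentration. For the batch record, use the paired concentrations from step 1.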